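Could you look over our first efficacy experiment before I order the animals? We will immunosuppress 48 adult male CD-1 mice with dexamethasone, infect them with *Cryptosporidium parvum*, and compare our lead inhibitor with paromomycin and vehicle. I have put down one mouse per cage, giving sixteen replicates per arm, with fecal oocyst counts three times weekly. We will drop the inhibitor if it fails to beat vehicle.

A quick verdict of "no better than vehicle" could discard a useful inhibitor. Isolated mice can shed many times fewer oocysts, and around two in five may never test positive even without treatment.

Use twelve cages of four, randomly allocating four cages to each arm. Ear-mark the mice and separate them only for ten-minute pellet collections in clean beakers. Count cages as your replicates, adding more if power falls short. How much housing matters in your facility is uncertain, so pilot this arrangement, and make no decision on the inhibitor unless vehicle mice shed well.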